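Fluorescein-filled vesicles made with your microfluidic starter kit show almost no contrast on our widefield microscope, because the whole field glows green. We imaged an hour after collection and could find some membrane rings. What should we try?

Wash away the outside dye first. Vesicles that burst during production release fluorescein, and widefield imaging collects that glow from the whole depth of the sample.

Dilute a little sample 10 to 20 times in dye-free outer solution of matching osmolarity. If you have sucrose inside and glucose outside, let the vesicles settle for 30 minutes in a BSA-blocked well, then gently replace three quarters of the liquid three or four times. Otherwise, image the diluted sample in a chamber about 100 µm deep.

Find the rings again and look inside them:

- If they are bright and stay bright, free dye was the problem. Next time, discard the start-up output and collect only once production is steady.
- If they fade over minutes, check an unexposed field. Bright vesicles there indicate bleaching, so reduce the illumination.
- If they are dark everywhere, the dye has probably leaked out. Fluorescein crosses membranes appreciably, especially below neutral pH, where it is also dimmer. Buffer both sides at pH 7.5 to 8 and image straight after collection.

If contrast remains poor, switch to 10 to 50 µM calcein or a few µM of 10 kDa fluorescent dextran, which are retained much better. If even dextran ends up outside, watch the chip for bursting or inner solution escaping at the junction, and retune the flows or replace the chip. If your recipe uses octanol and 5% poloxamer 188 without glycerol, vesicles can also burst as the oil separates. This varies between labs, so compare dye retention in a small batch at 0.1% w/v poloxamer before switching.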